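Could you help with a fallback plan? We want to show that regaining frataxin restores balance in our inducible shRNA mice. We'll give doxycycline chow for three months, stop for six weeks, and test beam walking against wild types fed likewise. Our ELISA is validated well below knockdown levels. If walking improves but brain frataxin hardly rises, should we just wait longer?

An insensitive assay would be most people's first guess, but your validation excludes it. Look instead at the switch, which is itself a biologically active substance. Animals with little reserve can suffer from an exposure their healthy neighbours shrug off, and then rally simply because it stops.

Your mice may be rallying from doxycycline's inhibition of mitochondrial translation, which wild types would tolerate. You would then credit frataxin too generously, however long you waited. A small protein gain might also suffice, and experience varies among labs, so this needs a direct check.

Next, put frataxin back without stopping doxycycline. Randomize symptomatic mice to AAV with an shRNA-resistant cDNA or to empty vector, having piloted a dose that approaches normal levels and spares the heart. Follow them for about twelve weeks beside a withdrawal group. Better walking with the vector would support your claim. If only withdrawal works despite good delivery, no overexpression toxicity and surviving neurons, the drug probably contributes.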